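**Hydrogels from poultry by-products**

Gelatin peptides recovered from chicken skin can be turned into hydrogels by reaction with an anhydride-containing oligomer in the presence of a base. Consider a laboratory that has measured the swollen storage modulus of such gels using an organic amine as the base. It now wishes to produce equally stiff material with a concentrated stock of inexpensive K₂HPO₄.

Order of addition now matters. Phosphate produces a temporary precipitate in the peptide solution, and any oligomer present begins fixing that unevenness into a weak gel. Neither simultaneous mixing nor late addition of phosphate lets it dissolve beforehand.

Combine peptide and phosphate stocks 4:1, at 1.25 and 5 times their intended premix concentrations. Agitate thoroughly for at least 30 s, until all turbidity disappears. Finally, add an equal volume of oligomer in DMF, vortex for 5 s and mould promptly. Experience across gelatins is limited, so verify clearing with each new source.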